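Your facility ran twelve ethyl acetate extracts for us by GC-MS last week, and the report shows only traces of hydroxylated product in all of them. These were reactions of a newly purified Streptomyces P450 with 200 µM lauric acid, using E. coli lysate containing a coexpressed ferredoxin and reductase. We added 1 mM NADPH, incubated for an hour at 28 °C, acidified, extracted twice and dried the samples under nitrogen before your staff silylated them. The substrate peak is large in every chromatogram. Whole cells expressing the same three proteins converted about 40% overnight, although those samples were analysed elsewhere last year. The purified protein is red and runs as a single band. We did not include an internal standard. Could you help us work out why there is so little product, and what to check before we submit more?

My best bet is that the reactions ran short of electrons. E. coli lysate and uncoupled turnover can exhaust 1 mM NADPH within minutes, whereas whole cells regenerate it. I would consider these causes in order:

- NADPH ran out. Follow 340 nm in a short-path cuvette, and add 10 mM glucose 6-phosphate with 1 U/mL of its dehydrogenase. Check too whether your reductase prefers NADH.
- The partners are too dilute or inactive. Test cytochrome c reduction against empty-vector lysate, and use fresh, concentrated extract, aiming for roughly tenfold ferredoxin over 1 µM P450.
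- The P450 is inactive, since P420 is also red and gives the same band. Look for a reduced CO difference peak at 450 nm, and repurify if 420 dominates. Desalt away any imidazole, which inhibits.
- Product was lost during workup. The large substrate peak makes this less likely, but moisture impairs silylation. Spike a stopped reaction with 12-hydroxylauric acid, and dry extracts over sodium sulfate.

Do the CO spectrum and NADPH check first, as both fit into an afternoon. Then send just a reaction with regeneration, a control without P450, the spiked sample and a fresh whole-cell extract, adding tridecanoic acid to each before extraction as an internal standard. If the spike is recovered but only whole cells convert, try purified partners or spinach ferredoxin and reductase.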